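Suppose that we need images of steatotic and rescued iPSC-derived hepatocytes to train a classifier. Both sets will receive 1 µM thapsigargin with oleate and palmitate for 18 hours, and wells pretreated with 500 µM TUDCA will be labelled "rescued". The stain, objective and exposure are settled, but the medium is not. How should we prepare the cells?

The labels assume that a treatment visibly works against a phenotype with two sources. Strengthening the source that it does not target makes the phenotype more striking, but can erase the contrast between treated and untreated samples.

Abundant fatty acids give impressive droplets even without thapsigargin, and may additionally overtax the chaperone. The classifier would then receive equally fatty cells under opposite labels.

Palmitate at 200 µM can wholly hide the TUDCA rescue obtainable at 0–50 µM. We therefore survey 0, 50, 100 and 200 µM, each with 25 µM oleate, with and without each drug. The fatty-acid-only wells reveal how much lipid thapsigargin adds at each level. We collect training images at the lowest load where that addition is distinct and TUDCA reproducibly reduces it.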